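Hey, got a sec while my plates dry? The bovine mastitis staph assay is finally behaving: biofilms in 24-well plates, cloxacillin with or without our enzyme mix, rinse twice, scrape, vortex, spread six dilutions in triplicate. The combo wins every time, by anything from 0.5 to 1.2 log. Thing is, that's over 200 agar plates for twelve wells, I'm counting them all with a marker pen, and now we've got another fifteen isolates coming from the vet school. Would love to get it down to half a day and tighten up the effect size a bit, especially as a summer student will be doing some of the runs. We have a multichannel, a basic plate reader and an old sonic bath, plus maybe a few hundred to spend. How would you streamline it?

Switch to drop plating, which is your biggest saving. Make tenfold dilutions in a 96-well plate with the multichannel (20 µL into 180 µL, changing tips each step), then spot 10 µL of all six dilutions in triplicate on one well-dried square plate per sample. That turns 216 plates into twelve. Count spots with 3 to 30 colonies before they merge, or photograph them and count in Fiji. Run it alongside spreading once to confirm agreement.

To tighten the effect, standardize the inoculum by OD, scrape in a fixed pattern, then sonicate the suspensions in tubes for five minutes and vortex, since staph clumps make counts jumpy. Try 2, 5 and 10 minutes first, as old baths vary. Keep untreated, enzyme, cloxacillin and combo wells on the same plate, and calculate the log difference within each run. A clump gives one colony, so enzymes that split clumps can raise counts and understate the combo's benefit.

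For the new isolates, check cloxacillin MICs and crystal violet biomass on the reader, but keep CFU for measuring killing. Three or four isolates should fit a half-day harvest. Test each on three separate days, with your current strain as a reference. If that is still too much, drop to duplicate wells before cutting days. Before calling an isolate unresponsive, see whether enzyme alone raises its count, and compare the four suspensions under a microscope. If clumping differs, adjust sonication until it matches and recount.

Spend the money on square plates, reservoirs and tips, and have the student process split samples alongside you until you agree within about 0.3 log.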